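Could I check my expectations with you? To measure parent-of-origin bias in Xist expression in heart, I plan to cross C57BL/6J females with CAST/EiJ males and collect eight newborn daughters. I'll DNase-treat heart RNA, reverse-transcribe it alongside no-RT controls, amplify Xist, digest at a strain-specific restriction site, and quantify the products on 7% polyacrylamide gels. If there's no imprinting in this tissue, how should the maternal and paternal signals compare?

The thing I notice is the strain pairing, because these mice differ at the X-controlling element, Xce. CAST carries the strong c allele and C57BL/6J the weaker b allele, so in their daughters the CAST X is more likely to stay active. Xist comes from the inactive X, which will more often be the B6 one, and in your cross that is the maternal chromosome.

So even without imprinting, I'd expect the maternal signal to exceed the paternal one, at roughly 70:30, with noticeable variation between pups. That is large enough to see on your gels, and eight daughters won't average it away, since they all share the same genotype. Strain and parental origin are completely confounded.

I'd add the reciprocal cross, CAST mothers with B6 fathers, and run known allele mixtures to calibrate the digest. With no imprinting, B6 Xist should predominate to a similar degree in both directions, making the paternal signal the stronger one in the reciprocal. A parent-of-origin effect would show as a difference in the B6 fraction between crosses.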